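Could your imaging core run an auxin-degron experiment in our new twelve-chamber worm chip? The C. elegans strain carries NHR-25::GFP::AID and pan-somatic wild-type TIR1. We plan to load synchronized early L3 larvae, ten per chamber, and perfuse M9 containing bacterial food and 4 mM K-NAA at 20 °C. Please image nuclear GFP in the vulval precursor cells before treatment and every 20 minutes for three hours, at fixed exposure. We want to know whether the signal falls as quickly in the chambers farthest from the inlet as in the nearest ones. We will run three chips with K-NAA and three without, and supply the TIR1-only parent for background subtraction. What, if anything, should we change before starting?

The comparison is between near and far chambers, so it depends on what happens to 4 mM K-NAA between the reservoir and the last worm. The potassium salt dissolves readily in M9, making precipitation unlikely. It then mixes with bacteria, but NAA is fairly stable, and ordinary food bacteria should not consume much of a millimolar supply in three hours.

Tubing and chip walls come next. If the device is PDMS, it could absorb hydrophobic molecules, but NAA is almost entirely charged at the pH of M9 and is continuously replenished. Uptake by 120 small larvae should also be negligible. Uneven flow or bacterial clumps could delay arrival downstream, although that is part of the chip performance being tested.

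Inside the worm, NAA brings the degron to TIR1. Wild-type TIR1 is the appropriate partner at this dose, and somatic expression covers the vulval precursor cells. Some degradation without auxin may lower the starting signal, but it should affect all chambers alike, and the pretreatment images provide each chamber's baseline.

Nuclear GFP could also fade through bleaching, developmental changes in NHR-25, or dispersal when the precursor cells divide. The untreated chips share the same imaging and starting stage, so they should reveal those effects, while the TIR1-only parent accounts for autofluorescence. Developmental defects caused by depletion should mostly follow the decline being measured.

I expect that decline to take tens of minutes, so twenty-minute imaging should reveal a practically important lag, though it could miss one of a few minutes. Near and far chambers can be compared within each device, with the three treated chips serving as replicates.

I would go ahead without changing the design. My only precaution is to use each chamber's actual acquisition time, measured from the switch to K-NAA, so that imaging order cannot masquerade as a position effect. I am reasonably confident that this experiment will answer the question as it stands.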